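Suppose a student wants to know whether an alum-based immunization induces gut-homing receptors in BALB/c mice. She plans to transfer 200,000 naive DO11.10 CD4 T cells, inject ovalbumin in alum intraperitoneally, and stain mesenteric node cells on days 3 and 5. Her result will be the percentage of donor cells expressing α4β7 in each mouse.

**1. What besides the immunization could shape her percentages?**

The number of donor cells could. In OT-II recipients given intraperitoneal ovalbumin with poly(I:C), 50,000–200,000 cells yield a larger α4β7+ share in mesenteric nodes on day 3 than 5,000 do. Her T cell receptor and adjuvant differ, so she should first compare 200,000 with 5,000 cells in identically immunized mice.

**2. Could she make that comparison on day 5 alone?**

No. In the OT-II system the doses look alike by day 5, despite differing two days earlier. She needs to stain node donor cells from both doses on each readout day, and day 3 matters most.

**3. How should the comparison decide her design?**

She should choose beforehand the smallest gap that would alter her conclusion. For each day, she subtracts the low-dose mean percentage from the high-dose mean and calculates a confidence interval. If the interval excludes a gap that large, she keeps 200,000 cells for that day's node measurement. Otherwise, she includes a same-day 5,000-cell group in her experiments and reports the difference, its interval and both transfer sizes.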